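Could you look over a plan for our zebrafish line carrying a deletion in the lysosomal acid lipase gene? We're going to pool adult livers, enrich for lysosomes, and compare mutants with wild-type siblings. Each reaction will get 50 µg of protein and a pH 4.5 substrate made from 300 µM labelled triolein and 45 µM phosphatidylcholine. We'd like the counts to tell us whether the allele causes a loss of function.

Add a second emulsion containing 45 µM phosphatidylcholine/phosphatidylinositol, 3:1 by moles. Phosphatidylcholine alone can make mammalian liver fractions without this enzyme appear nearly normal, while negatively charged phospholipid exposes the loss. Whether fish behave likewise is unknown, so test both genotypes on both emulsions, with and without the enzyme's inhibitor, Lalistat 2, at 20 µM. The inhibitor will show how much of each signal depends on your enzyme. If neither emulsion separates the groups, verify your genotyping and substrate. If phosphatidylinositol widens the gap, use that emulsion to judge the allele.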